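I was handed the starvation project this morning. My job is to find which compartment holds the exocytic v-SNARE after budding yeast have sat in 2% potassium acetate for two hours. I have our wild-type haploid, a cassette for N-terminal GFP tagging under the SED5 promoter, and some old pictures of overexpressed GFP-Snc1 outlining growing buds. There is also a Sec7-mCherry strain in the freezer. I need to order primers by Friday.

Those bright buds owe much to overexpression, so I shouldn't let them choose my reporter. With this promoter, starved cells would almost all show diffuse Snc1, and I might conclude that no compartment holds the v-SNARE. Snc2 should remain bright on a few enlarged trans-Golgi structures, so I'll target the cassette to SNC2. Sec7 is peripheral, and starvation might dislodge it. I'll use Drs2-3xmCherry, which spans the membrane, and check its overlap with Snc2 myself. Our background could behave differently, so I'll tag SNC1 in parallel.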